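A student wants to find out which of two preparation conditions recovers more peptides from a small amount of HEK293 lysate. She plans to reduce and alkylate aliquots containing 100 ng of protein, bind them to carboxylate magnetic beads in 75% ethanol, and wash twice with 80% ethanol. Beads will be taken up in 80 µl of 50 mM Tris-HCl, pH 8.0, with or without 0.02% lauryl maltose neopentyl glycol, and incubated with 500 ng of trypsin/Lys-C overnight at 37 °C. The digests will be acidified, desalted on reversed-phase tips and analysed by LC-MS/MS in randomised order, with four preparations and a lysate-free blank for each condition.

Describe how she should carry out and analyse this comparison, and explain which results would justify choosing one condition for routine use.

I picture a protein precipitated on a bead, rehydrated and cut overnight. Its peptides then spend hours at about 1 ng/µl, surrounded by plastic and bead surfaces. Losing just tens of nanograms would matter, so a surfactant that occupies those surfaces should help, especially for hydrophobic peptides.

Would the proteases suffer in the meantime? This is a mild, nonionic detergent used to keep proteins folded, and enzyme outweighs substrate fivefold. Inhibition would have to be nearly complete to spoil an overnight digest, which is implausible at 0.02%. Missed cleavages will provide a check.

Next the peptides reach the tip with about 16 µg of surfactant, which could follow them into the instrument. It is retained more strongly than most peptides, so I would elute both conditions with roughly 35 to 40% acetonitrile and inspect the late chromatogram. That makes carryover a manageable concern.

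I would have her use one lysate, identical tubes and matched transfer times, then inject equal fractions. She should search everything at 1% false discovery rate with matching between runs off, exclude protease and contaminant peptides using the blanks, and compare human peptide counts and shared-peptide intensities without normalising away recovery differences. I expect the surfactant to win. She should adopt it if counts and intensities rise beyond the variation between preparations, with comparable digestion, precision and chromatography. Gains among late-eluting peptides would support reduced adsorption. If the conditions are indistinguishable, plain Tris is the simpler choice.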